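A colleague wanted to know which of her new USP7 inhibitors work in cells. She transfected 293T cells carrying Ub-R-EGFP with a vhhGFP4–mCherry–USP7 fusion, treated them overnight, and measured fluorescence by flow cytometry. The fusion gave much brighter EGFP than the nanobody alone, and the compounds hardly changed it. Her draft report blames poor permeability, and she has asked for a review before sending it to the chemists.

The permeability conclusion is premature. Tightly tethered USP7 can stabilize this reporter almost fully without catalysis, so even potent inhibitors look inactive. Her nanobody-only control underestimates that background. She needs a catalytically dead fusion, although merely subtracting its signal would leave almost no window.

She should weaken vhhGFP4 with R35Q, changing the arginine just before the conserved framework 2 tryptophan. This preserves useful recruitment while making rescue depend on catalysis. Once the active fusion clearly outshines the dead one at matched mCherry, and FT671 lowers EGFP, she can retest her compounds.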